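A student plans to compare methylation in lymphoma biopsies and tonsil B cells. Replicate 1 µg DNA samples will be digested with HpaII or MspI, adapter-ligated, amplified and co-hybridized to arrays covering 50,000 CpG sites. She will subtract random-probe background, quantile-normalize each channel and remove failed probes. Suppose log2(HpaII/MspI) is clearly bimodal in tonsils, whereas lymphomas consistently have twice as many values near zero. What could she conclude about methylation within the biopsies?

The ratio reflects the fraction of DNA copies that HpaII can cut at both ends of a fragment, with MspI controlling for copy number and amplification. The two tonsil modes therefore represent mostly methylated and mostly unmethylated sites. Provided that zero falls between those modes after normalization, values near it indicate intermediate methylation, although not necessarily 50%.

One concern is that poor signal also pushes ratios towards zero. To double the central population, biopsy DNA would have to perform consistently worse across many probes. Background subtraction and removal of failed probes make this less likely, as would agreement between replicates and persistence of the excess among probes with strong MspI signal. Quantile normalization can shift the scale, but has no obvious reason to create a lymphoma-specific excess by itself.

The other concern is the source of the mixture. Any one copy of a site is either methylated or unmethylated, so intermediate values mean that copies differ. They could differ between tumour cells, between alleles, or between tumour and infiltrating normal cells. Biopsies can contain tens of percent normal cells, enough to contribute substantially wherever their methylation differs from the tumour's.

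She could conclude that the biopsies have roughly twice as many intermediately methylated sites, and thus more mixed methylation within each sample than tonsil B cells have. Attributing that specifically to diversity among the malignant cells would take sorted tumour cells or purity estimates, together with allele-resolved bisulfite sequencing.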